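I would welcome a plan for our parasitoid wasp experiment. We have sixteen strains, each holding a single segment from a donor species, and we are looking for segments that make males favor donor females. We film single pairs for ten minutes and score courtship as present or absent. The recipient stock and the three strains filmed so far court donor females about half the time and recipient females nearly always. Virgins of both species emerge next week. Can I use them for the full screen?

Yes, use next week's virgins. The thing to check in a screen like this is whether males will court the donor species at all. Where they almost never do, several cues may each be enough to cause rejection, and a segment affecting one of them goes unseen unless you offer something intermediate, such as F1 females. Your males accept donor females about half the time, so breeding hybrids would be unnecessary work.

Randomly allocate equal numbers of males from every strain to donor and recipient females, using each male once. Match ages, film both kinds of pairing in every session, and score the films without knowing the strain. Set the sample size from the smallest difference you care about, allowing for sixteen tests.

For each strain, take the proportion courting donor females minus the proportion courting recipient females. Test the counts with Fisher's exact test and adjust by Holm's method. A significantly positive value, where the other strains remain negative, marks a candidate. Repeat that strain with fresh males before narrowing its segment.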